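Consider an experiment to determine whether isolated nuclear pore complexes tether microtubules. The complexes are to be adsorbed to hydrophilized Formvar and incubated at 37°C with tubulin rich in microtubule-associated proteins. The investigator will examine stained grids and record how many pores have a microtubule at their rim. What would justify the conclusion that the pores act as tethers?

The conclusion requires that pores make contact clearly more often than inert objects of similar size. Proximity alone is insufficient, since polymerizing microtubules attach to Formvar that carries no specimen, and a short block on ice does not stop them. Latex beads on separate, identically treated grids provide a rough measure of these incidental contacts.

Blocking makes the comparison easier by removing part of the background. After adsorption, grids receive ice-cold 10% goat serum for 10 minutes and 5% bovine serum albumin for 3 minutes, each in 20 mM Tris-buffered saline, pH 7.5. A rinse in cold tubulin buffer precedes a further 15 minutes in 10% goat serum at 37°C. Both serum solutions contain protease inhibitors at 1:100. The warm incubation is described as necessary, although its advantage over equally prolonged chilling remains an open question.

Tubulin should also be imaged alone, because some preparations contain particles that could be mistaken for the specimen. Exclude these, calculate the contacting fraction for pores and for beads, and accept the images as evidence of tethering only when the pores lead by a convincing margin.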